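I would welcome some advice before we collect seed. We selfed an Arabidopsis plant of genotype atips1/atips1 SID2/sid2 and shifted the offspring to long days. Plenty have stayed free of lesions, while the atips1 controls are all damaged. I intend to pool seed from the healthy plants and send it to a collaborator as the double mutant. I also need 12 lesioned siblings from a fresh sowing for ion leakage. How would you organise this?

Genotype the healthy plants before pooling anything. Although sid2 usually behaves as a recessive, one copy suppresses lesions in atips1. Expect three healthy plants per lesioned one, with two thirds of the healthy plants heterozygous. Your pooled seed would segregate.

1. Test about a dozen healthy plants with an assay that distinguishes both SID2 alleles. Around four should be sid2 homozygotes. Harvest those individually and send only their seed.

2. Type several lesioned plants too. They should have two functional copies, while heterozygotes should turn up among the healthy plants. This check matters because dominance is documented for only one allele combination and may not survive stronger induction.

3. Size the new sowing with a lesioned fraction of p = 0.25. For about 97.5% confidence, Np − 2√(Np(1−p)) must reach 12, which N = 80 plants achieves. Divide by your germination rate to get the seed number.

4. Include atips1 controls again, with identical light, day length and age at transfer, since plants induced later form fewer lesions.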